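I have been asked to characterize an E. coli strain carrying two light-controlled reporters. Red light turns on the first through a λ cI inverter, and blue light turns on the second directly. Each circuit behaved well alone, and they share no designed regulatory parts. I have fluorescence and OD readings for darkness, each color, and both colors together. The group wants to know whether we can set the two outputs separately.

My first instinct is to treat the cultures without red as the unloaded baseline and look for ribosome competition under red. But those cultures are busy making cI, which is how the first reporter stays off. cI can depress a circuit that has no designed target for it, so my baseline may be the suppressed condition.

I'll mark cI as high in darkness and blue alone, and low wherever red is on. Then I'll subtract backgrounds, divide the second reporter's fluorescence by OD, and calculate R = (value under both colors) / (value under blue alone). A result above one suggests suppression associated with cI, and one below suggests reporter burden. Near one, the two could be canceling.

I also need a strain with the same red sensor and no inverter. If red stops affecting the second reporter there, the inverter is implicated. That strain responds to red in reverse and may express much less, so it won't match the load. Evidence for this effect is thin, so I'll measure its size here before promising separate control.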